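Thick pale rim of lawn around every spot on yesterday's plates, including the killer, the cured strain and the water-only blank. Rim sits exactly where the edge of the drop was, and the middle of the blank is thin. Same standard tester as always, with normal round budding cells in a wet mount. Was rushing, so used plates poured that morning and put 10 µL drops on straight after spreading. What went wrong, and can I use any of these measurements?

The plates were almost certainly too wet. Your drops lifted the freshly spread cells and carried them to the edge as they dried, leaving a thin centre and a thick rim. The water blank shows that this has nothing to do with toxin.

I wouldn't use the measurements, because zone size depends on lawn density, which changed right where you measure. Clearing well beyond the rim, around the killer only, still counts as a qualitative positive. Treat small zones and apparent negatives as inconclusive.

Next time, leave plates for a day or two at room temperature, or dry them open in the flow hood for about 30 minutes. Spread around 100 µL of tester, then wait another 15 to 20 minutes, until the surface is matt. Spot 3 to 5 µL, using a denser suspension to keep the cell number the same, and let it soak in before moving the plates. Try a water drop on a spare lawn first. If it is still standing after ten minutes or so, dry them longer.

If the blank still gives a rim, seed the tester into molten assay agar at about 45 °C, at roughly 100,000 cells per mL, and pour immediately. Embedded cells can't be washed aside, so this is also the better method when you're rushing.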